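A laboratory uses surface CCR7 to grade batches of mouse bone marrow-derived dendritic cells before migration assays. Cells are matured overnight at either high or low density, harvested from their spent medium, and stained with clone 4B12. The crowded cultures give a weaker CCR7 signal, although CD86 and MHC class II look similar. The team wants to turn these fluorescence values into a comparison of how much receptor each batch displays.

Let R be surface receptor abundance and k the signal per detectable receptor. Mature dendritic cells secrete CCL19, which can hide a fraction m from 4B12. Background-subtracted median fluorescence is then

S(mock) = kR(1 − m).

One reading cannot separate smaller R from larger m, and crowded cultures may accumulate more ligand. Stripping it brings m toward zero, giving

S(acid) ≈ kR, and therefore m ≈ 1 − S(mock)/S(acid).

To obtain both readings, split every chilled batch. Mock-wash one half and expose the other to ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize immediately in excess cold buffered medium, wash twice, and stain identically, with viability dye and fluorescence-minus-one controls.

The algebra assumes harmless stripping. Pilot 15–60 seconds on cells loaded with CCL19 on ice, choosing the shortest exposure that restores staining while sparing viability, lineage markers and unloaded cells' signal. This also checks that masking occurs here, since findings elsewhere are mixed.

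Compare batches by S(acid), treating m as approximate. Internalized receptor stays invisible, so investigate remaining gaps with permeabilized staining and mRNA.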